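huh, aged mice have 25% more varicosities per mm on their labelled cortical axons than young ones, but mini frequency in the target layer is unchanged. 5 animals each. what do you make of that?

My bet is that the extra varicosities don't amount to extra working synapses in that layer. First check both confidence intervals by animal, because five per group could easily miss a 25% change in mini frequency.

1. Some swellings may be nonsynaptic, since aged axons accumulate organelles. Staining for Bassoon apposed to Homer1 is the quickest test, with serial EM if it's ambiguous.
2. Your axons may supply too little of the input to shift minis. Stimulate that pathway selectively to check.
3. Density per mm can rise while total boutons stay constant if branches are lost, so measure axon length per volume.
4. Extra synapses may be silent or release less. Compare AMPA/NMDA and paired-pulse ratios.

Meanwhile, measure varicosity diameters blind in your existing images. An excess of large ones would favour age-related swelling.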